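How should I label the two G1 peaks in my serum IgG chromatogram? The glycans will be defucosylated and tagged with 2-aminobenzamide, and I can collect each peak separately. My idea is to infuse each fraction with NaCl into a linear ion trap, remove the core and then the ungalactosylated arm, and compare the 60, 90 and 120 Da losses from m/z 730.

Expect the 90 Da loss to lead in both fractions, so picking the tallest signal won't separate them. Even pure 6-G1 gives around 4:6:1 when its 3-arm is the final piece removed. Measure each fraction again with the cleavages exchanged, so that the core goes last. Write "6-G1" over the peak whose ratio moves from about 4:6:1 to about 5:3.5:1. Write "3-G1" over the one whose 90 Da loss stays at least fivefold above each other loss in both runs.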